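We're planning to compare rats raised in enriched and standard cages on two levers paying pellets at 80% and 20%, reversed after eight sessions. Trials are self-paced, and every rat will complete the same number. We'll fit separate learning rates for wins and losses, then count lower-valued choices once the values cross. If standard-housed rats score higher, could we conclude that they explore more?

**Best answer:** Many would worry that slower rats get less experience of the task, but your equal trial counts take care of that.

What concerns me is that the counted behaviour has more than one source. Wherever that holds, a group well supplied with one source seems to excel in the other. Programs predicting protein partners show this: one that keeps guessing that proteins bind themselves is often right, and looks good at finding new partners while finding hardly any.

Your easy points would come from habit. If standard housing makes rats more habitual, you could report increased exploration in the animals least willing to change. Whether it does so needs checking.

So that result alone wouldn't justify the conclusion. Following reversal, the lower-valued lever is usually the one a rat used to prefer, and habit can draw it back for dozens of trials after the values cross. Separate learning rates don't remove this. Compare the groups on the plateau before reversal too, since generally noisier choice should appear there as well. Then fit all trials with a gradually fading trace of past choices alongside value, estimating its decay, because a one-trial repetition term misses slow habits. Claim more exploration only if the randomness difference survives, and simulations on your schedule show that the model separates it from habit.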